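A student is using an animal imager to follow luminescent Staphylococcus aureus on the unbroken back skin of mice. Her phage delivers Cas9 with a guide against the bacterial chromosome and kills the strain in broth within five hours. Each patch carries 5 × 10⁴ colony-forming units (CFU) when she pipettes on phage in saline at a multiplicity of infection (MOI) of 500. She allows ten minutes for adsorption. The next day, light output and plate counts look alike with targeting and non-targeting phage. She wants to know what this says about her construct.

**1. Has she shown that the construct cannot work on skin?**

No. Adsorption and DNA injection are only the beginning. The bacterium must then make Cas9 and its guide RNA, and killing takes hours. A small saline dose dries on skin in about 15 minutes, which probably suppresses that expression. A working construct can therefore look inactive at a high MOI, whichever instrument reads the result.

**2. How should she repeat the experiment?**

She should deliver the phage in a hydrogel that keeps the patch moist.

- Select a sterile, water-based gel without antimicrobials, and confirm that it harms neither phage nor bacteria.
- Multiply MOI by CFU at treatment. Here that gives 2.5 × 10⁷ particles, or 10 µL at 2.5 × 10⁹ per mL.
- Gently blend this into about 40 µL of gel just before dosing. Make matching non-targeting and phage-free gels, since moisture alone can alter growth.
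- Coat each anesthetized mouse's entire patch, dispensing with a positive-displacement pipette.
- Leave the gel wet, and let each mouse wake alone without loose bedding.
- Check in a pilot whether the patch stays moist for the five hours needed in broth. If the gel dries or is groomed away, give every group more gel or a non-absorbent cover, and recover bacteria from the covers at harvest.

**3. How should she judge the outcome?**

She should confirm the images by plating. Killing is mean log₁₀ CFU with non-targeting phage minus mean log₁₀ CFU with targeting phage in the same vehicle. If it is near zero, she should check hydration before changing the dose or guide.

The evidence for this approach is narrow, and gel might also help through better retention or contact. Running both phages in saline alongside the gels will show whether the vehicle matters in her system.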